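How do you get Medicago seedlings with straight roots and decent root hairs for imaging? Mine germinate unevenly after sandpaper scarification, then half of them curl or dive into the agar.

I would switch to acid scarification, synchronize the seeds in the cold, and grow them on filter paper over firm agar. That deals with both the uneven start and the diving.

Cover dry seeds with concentrated sulfuric acid for about 5 to 8 minutes, until small dark spots appear, working in a fume hood with gloves and eye protection. Remove all the acid, then flood with plenty of ice-cold water, since a small volume gets hot enough to kill them. Rinse five times, sterilize for two minutes in roughly 3% sodium hypochlorite, rinse thoroughly, and soak for two to three hours. If you prefer sandpaper, rub small batches lightly and redo any seeds that don't swell.

Spread the swollen seeds on 1% water agar and keep the plates inverted in the dark at 4 °C for two to three days, or up to a week for dormant lots. Move them to about 20 °C overnight, still inverted, so the radicles grow straight down into the air. Start twice as many as you need and choose those about 1 cm long.

Transfer them to square plates of Fåhraeus medium at pH 6.5 with 1.5% agar, topped with moist sterile filter paper. Handle them by the cotyledons, remove loose seed coats, and work quickly so the tips don't dry. Stand the plates almost vertically, shade the roots, and grow at 22 °C with 16 hours of light. Use micropore tape rather than Parafilm, because trapped ethylene makes roots short and curly. If curling persists, 0.1 µM AVG helps, though it alters root hair growth and symbiotic responses.

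Image after two to four days, just behind the tip where hairs are still growing, and mount in liquid medium with spacers under the coverslip. If hairs tear on the paper, use bare 1.5 to 2% agar and image in place, covering the root with gas-permeable film for longer sessions.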